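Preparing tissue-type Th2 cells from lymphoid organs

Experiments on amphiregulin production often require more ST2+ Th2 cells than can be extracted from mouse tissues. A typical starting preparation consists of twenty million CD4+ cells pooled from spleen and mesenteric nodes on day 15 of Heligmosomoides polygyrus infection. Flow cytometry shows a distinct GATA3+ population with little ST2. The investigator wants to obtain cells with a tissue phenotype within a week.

Culture the cells without T cell receptor stimulation. Conventional anti-CD3/CD28 activation suppresses the frequency and absolute yield of ST2+ Th2 cells, and adding IL-33 recovers little of the loss. Because priming has occurred in vivo, cytokines suffice to induce a tissue-resident-like state, and IL-4 and anti-IFN-γ are dispensable. Seed 0.5 million cells/mL in complete RPMI containing 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, then count GATA3+ST2+FOXP3− cells after five days. Optional IL-25 and TSLP, each at 25 ng/mL, increase recovery only as a pair.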